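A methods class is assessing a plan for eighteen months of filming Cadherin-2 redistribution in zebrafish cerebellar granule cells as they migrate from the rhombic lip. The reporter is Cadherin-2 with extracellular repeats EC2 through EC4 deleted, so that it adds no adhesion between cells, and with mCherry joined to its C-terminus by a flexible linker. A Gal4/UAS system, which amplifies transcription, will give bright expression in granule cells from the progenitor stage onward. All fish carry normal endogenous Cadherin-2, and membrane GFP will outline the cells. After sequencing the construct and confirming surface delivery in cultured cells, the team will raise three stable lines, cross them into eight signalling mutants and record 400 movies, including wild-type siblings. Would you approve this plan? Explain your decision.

Let's look at what is left of this protein after the deletion. It keeps EC1, EC5, the membrane anchor and the entire cytoplasmic tail. That tail binds p120 and beta-catenin whether or not the outside can hold on to another cell. So we have a nonadhesive cadherin that competes for the partners endogenous cadherin needs for surface stability and attachment to actin. Cadherins with extracellular deletions are, as a matter of established biology, used as dominant negatives.

Does the normal endogenous protein make this safe? It might if the reporter were scarce, but Gal4/UAS is there to make it abundant, and the endogenous protein is exactly what it would interfere with. Expression also starts in progenitors, before they polarise and leave the rhombic lip. I know Cadherin-2 to be important for coherent, directed migration of these cells, so the reporter could disrupt the very behaviour being filmed.

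Could mCherry be the greater problem? C-terminal tags on cadherins are generally tolerated, and there is a flexible linker, so I would drop that worry. The deletion matters more even for localisation, because cadherin accumulates at contacts partly by binding across them. A harmless amount of this reporter might still go to the wrong places.

Would the planned checks notice? Sequencing confirms the design, and surface delivery is equally expected of a dominant negative. Membrane GFP would show cell shape, but the wild-type siblings carry the reporter too. All 400 movies could thus share a disturbed baseline, and differences among the eight mutants could reflect their sensitivity to weakened adhesion.

I would not approve this plan. Interference seems likely to me, though its severity is unmeasured. The team should rebuild the reporter with full-length Cadherin-2 expressed near native levels, preferably by tagging the endogenous gene, which also avoids adding adhesion. Before making any mutant crosses, they should compare granule cell speed, direction and arrival against siblings carrying only membrane GFP, and commit to the long filming programme once those agree.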